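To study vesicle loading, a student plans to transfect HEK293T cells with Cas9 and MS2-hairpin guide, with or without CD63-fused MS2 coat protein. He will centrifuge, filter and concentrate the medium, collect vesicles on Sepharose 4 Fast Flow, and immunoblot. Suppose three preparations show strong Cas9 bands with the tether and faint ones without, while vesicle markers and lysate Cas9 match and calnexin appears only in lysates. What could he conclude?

MS2 coat protein binds the hairpins in the guide RNA, and the guide binds Cas9. Fusing the coat protein to CD63, a membrane protein enriched in extracellular vesicles, should therefore recruit the Cas9–guide complex to sites where vesicles form. Without the tether, a little Cas9 can still be packaged passively, which fits the faint bands.

The controls address the main alternative explanations. Matching lysate Cas9 shows that the tethered cells did not simply make more of it. Matching vesicle markers indicate that similar amounts of vesicle material were compared. Calnexin in the lysates but not the preparations argues against appreciable contamination by endoplasmic reticulum or cell debris. Agreement across three preparations makes a chance difference in handling unlikely.

Could free Cas9 in the medium have been carried through the purification? The Cas9–guide complex is roughly 200 kDa and about 10 nm across, so it enters the pores of Sepharose 4 Fast Flow and elutes after the much larger vesicles. Any remaining carryover should also occur without the tether, and the faint bands in that condition show that such background is small. It cannot reasonably account for the strong signal.

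He could conclude that the CD63–MS2 tether reproducibly increases the amount of Cas9 recovered with extracellular vesicles, well above the passive level, as expected for active loading through the hairpin-bearing guide. Densitometry within the blot's linear range, normalised to a vesicle marker, would give the size of that enrichment.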